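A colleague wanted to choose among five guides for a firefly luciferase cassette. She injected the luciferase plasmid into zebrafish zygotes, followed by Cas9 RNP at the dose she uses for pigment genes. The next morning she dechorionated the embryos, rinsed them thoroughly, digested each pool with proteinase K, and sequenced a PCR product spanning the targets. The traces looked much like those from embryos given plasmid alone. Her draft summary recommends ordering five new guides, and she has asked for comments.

These traces do not justify discarding the guides. Her digest included cytoplasmic plasmid, which probably escapes editing and survives any amount of rinsing. The measured indel frequency is then the nuclear frequency multiplied by the share of plasmid in nuclei, which may be too little for Sanger sequencing to detect.

She should repeat the injections with twice the RNP, about 3 fmol, and above all extract DNA from isolated nuclei. Working cold, she should homogenize 20 washed, 24-hour embryos in 20 µL of isolation buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6) and pellet them at 10,000 × g for 8 minutes. The pellet, resuspended in 200 µL, then goes through 200 µL of 1 M sucrose in PBS at 5,000 × g for 8 minutes, twice. Proteinase K digestion, backbone-primed PCR and TIDE follow.

How strongly the cytoplasm dilutes the signal is not established. Comparing the first supernatant with the nuclei, and including a cloned endogenous target with a reliable guide, will show whether the preparation works.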